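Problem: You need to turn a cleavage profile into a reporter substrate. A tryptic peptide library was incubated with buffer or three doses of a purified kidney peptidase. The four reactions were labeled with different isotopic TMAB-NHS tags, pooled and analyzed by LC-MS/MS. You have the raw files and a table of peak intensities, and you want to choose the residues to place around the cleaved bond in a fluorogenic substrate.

Remove every peptide containing Cys, Tyr or His, including its unmodified form, before deriving the motif. Impurities in TMAB-NHS can iodinate Tyr and His and cyanylate Cys. Because each tag is prepared separately, the normal peptide can be depleted unequally across channels. Simply ranking by signal loss could therefore build a reagent artifact into your reporter.

1. Search the files with TMAB on N-termini and Lys, allowing nontryptic C-termini. Include variable Met oxidation, Tyr and His monoiodination (+125.897 Da) and diiodination (+251.793 Da), and Cys cyanylation (+24.995 Da).

2. Accept identifications whose tag counts match their free amines, whose charges fit, and whose major fragments are mostly b or y ions.

3. Apply the exclusion by sequence to apparent substrates, products and non-substrates alike. This step matters most. Deleting only modified entries leaves the depleted parent peaks in the table, and side products can go undetected. Normalization cannot repair residue-specific losses, and hydroxylamine does not reverse iodination. Expect to lose about half the library.

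4. Calculate cleavage as 1 − enzyme intensity / control intensity. At the top dose, treat at least 60% as good and 20–60% as weak, provided the dose trend is consistent. Examine rising products separately to locate the cleaved bonds.

5. Repeat with the tags reassigned, and build the motif from losses that follow dose rather than tag.

6. Label identical untreated aliquots with every tag, and compare ratio scatter for excluded and retained peptides. Not every batch is known to be affected, but relax the exclusion only if the channels are equal and side products are negligible.

Design the reporter from the retained substrates, and record Cys, Tyr and His as untested. If you want one of them in the design, test it directly in a synthetic substrate.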